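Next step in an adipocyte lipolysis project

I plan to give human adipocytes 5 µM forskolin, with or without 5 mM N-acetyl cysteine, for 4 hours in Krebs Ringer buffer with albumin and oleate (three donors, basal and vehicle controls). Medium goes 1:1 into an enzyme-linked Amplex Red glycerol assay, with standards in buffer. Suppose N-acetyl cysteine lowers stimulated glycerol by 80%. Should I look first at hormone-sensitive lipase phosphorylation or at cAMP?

Let's follow the N-acetyl cysteine into the plate before we pick a pathway. Mixing medium 1:1 with reagent leaves up to 2.5 mM thiol in the well. The assay converts glycerol to hydrogen peroxide, which peroxidase uses to turn Amplex Red into fluorescent resorufin. Thiols compete in that last step and reduce the dye's radical intermediate, so less resorufin forms.

Is there enough to matter? We expect roughly tens of micromolar glycerol, so the thiol is in something like fiftyfold excess or more, and this chemistry is disturbed by far lower thiol concentrations. Four hours of air oxidation is unlikely to remove enough. Our standards and vehicle controls lack the thiol, so they cannot reveal the loss. We could easily read an 80% fall with lipolysis unchanged.

So we should look at neither yet, because assay interference is the likeliest explanation. Let's split some forskolin-only medium, add 5 mM N-acetyl cysteine to half after collection, and run glycerol standards with and without it. If those signals collapse, we remeasure glycerol by a peroxidase-free method such as mass spectrometry, checking spike recovery. Only if the fall survives would we examine hormone-sensitive lipase phosphorylation, then cAMP if phosphorylation is reduced.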